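Filming fluorescent cargo as it leaves the Golgi is meant to reveal which sorting factors export needs. Yet cells lacking the factor AP-1 empty their Golgi at normal speed, because tubules pulled along microtubules carry the cargo away.

Deleting yeast's mitochondrial fission gene should show whether fission keeps protein aggregates in mother cells. However, the mitochondria then fuse into nets that trap aggregates anyway. Both assays hide a failure behind a substitute.

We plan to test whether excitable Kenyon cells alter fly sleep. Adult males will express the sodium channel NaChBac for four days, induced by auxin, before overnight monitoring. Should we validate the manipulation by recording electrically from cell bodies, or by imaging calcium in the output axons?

One option measures only an end product, which stays normal whenever another process can supply it.

| Reading | Lost | Substitute |
|---|---|---|
| Golgi exit | Sorting | Tubules |
| Aggregate retention | Fission | Nets |
| Axonal calcium | Spikes | Probably slow depolarisations, with compensation |

Imaging would overstate firing, inviting us to blame sleep changes on hyperactivity. In these cells, four days of NaChBac leaves axonal calcium normal but spiking nearly abolished.

Choose recording, which exposes the loss without having to block the substitute. On day four, apply one-second current steps from −40 to +100 pA and count only fast spikes, comparing about ten cells with ten identically induced controls. Keep cell-body imaging as the fallback.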